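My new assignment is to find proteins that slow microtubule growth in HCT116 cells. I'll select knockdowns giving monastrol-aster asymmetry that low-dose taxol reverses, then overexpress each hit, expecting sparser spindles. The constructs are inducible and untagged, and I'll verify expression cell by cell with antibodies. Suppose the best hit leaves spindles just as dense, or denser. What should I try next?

Poor expression would be anyone's first suspect, but the antibody staining will tell me which cells have made the protein.

I'm more concerned that my prediction inherits its direction from an indirect screen. If pushing a system either way can trigger the same signal, the screen may collect both kinds of regulator, and a follow-up designed for one kind will make the other look like a failure.

My signal is the rescued asymmetry. In HeLa cells it can appear when the missing protein is one that encourages assembly, and the explanation is unknown. Other labs have mixed results, and I can't assume it carries over to HCT116, so I need to check. If it does, I might discard a real promoter as a false hit, or keep raising expression in search of inhibition that isn't there.

So I'll record the hit as affecting spindle microtubule dynamics, with no direction attached, and return to the knockdown. I'll put control and depleted cells on ice for an hour, add warm medium, and measure prometaphase spindle volumes from time zero onward. Slower recovery would suggest that it supports assembly. Next I'll try 1 µM purified protein with 1 mM GTP at 37 °C, using both 2.5–5 µM tubulin, where controls should not assemble, and enough tubulin to reveal inhibition. I'll assign a role if these agree, and track mitotic EB3 comets before saying that it slows plus ends.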